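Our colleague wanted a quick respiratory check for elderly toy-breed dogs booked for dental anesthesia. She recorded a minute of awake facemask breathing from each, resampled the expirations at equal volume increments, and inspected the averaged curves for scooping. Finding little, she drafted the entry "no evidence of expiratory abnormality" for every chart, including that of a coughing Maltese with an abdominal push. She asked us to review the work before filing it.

The entries should wait, because the resampling may have removed the evidence. A dog with severely collapsing bronchi may empty rapidly and then spend most of expiration releasing a small remainder. Equal volume increments compress that whole period into the last few points, leaving a respectable curve.

She should reopen the unprocessed files and display five to ten steady breaths per dog on a time axis. After verifying zero flow, she should mark each expiration through to sustained inspiration, ignoring noisy zero crossings. The main measurement is the proportion of that time left after flow descends through 25% of its peak. She should also integrate the remaining volume over time, and express it as a percentage of tidal volume multiplied by expiratory time.

A median proportion exceeding 0.14, or a percentage of 31 or lower, merits follow-up if it recurs with a good seal and is not simply a pause. These thresholds are untested for preanesthetic screening and need checking against blinded bronchoscopy. The Maltese deserves further assessment whatever its numbers show.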